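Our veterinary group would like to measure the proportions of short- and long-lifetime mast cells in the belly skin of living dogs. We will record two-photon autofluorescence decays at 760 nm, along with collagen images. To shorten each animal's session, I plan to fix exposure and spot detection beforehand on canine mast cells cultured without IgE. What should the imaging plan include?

Your detection settings would come from unsensitized cultures, and in humans those misidentify the dim group. Long-lifetime cells are brighter in the dish, yet in living forearm dermis, presumed mast cells with long lifetimes give only about 40% of the short-lifetime signal. This isn't established in dogs, so begin with a pilot in the animals.

Confirm a safe power for canine skin, then inspect collagen gaps for faint cells as well as bright ones. Group them by amplitude-weighted mean lifetime from two-exponential fits, checking whether the human starting boundaries, under 800 ps and over 1,000 ps, suit your data. Compare photon counts at the same depth and power. A group that trails down to the detection limit or background may be losing members.

In that event, extra binning, a lower threshold or a separately safety-checked longer exposure is worth trying at constant power, though recovery is unproven. Vet additions by size, shape, granularity and lifetime, as they could be elastin or other immune cells.

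Keep the original settings only if both groups stand well clear. Otherwise, adjust and report any dependence on settings.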